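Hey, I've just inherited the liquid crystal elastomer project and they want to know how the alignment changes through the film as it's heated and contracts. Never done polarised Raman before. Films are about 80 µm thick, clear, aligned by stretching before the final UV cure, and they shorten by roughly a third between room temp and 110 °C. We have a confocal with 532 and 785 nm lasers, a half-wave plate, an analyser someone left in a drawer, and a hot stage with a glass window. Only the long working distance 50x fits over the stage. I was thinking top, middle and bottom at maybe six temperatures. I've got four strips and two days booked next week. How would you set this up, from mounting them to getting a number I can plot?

I'd track the aromatic band near 1600 cm⁻¹ at 785 nm.

- Anchor one end only, leaving the strip free to contract on a trace of silicone oil.
- Keep the analyser parallel to the laser polarisation. Measure along and across the stretch, correcting for instrument bias with an unaligned piece.
- Wait ten minutes at each temperature and refind both surfaces, since the film thickens by about 20%. Measure three spots per depth at low power.
- Changing alignment alters the refractive indices, and so the focus and signal at each depth. Normalise each spectrum to an elastomer band that stays constant as you rotate the polarisation at the surface. If none does, depth differences may be optical.
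- From the normalised areas, plot (along − across)/(along + 2 × across) against temperature. This is a relative alignment index, as true order parameters also need crossed spectra.

Practise on one strip on day one, then run three, bunching temperatures where contraction is fastest. Flip one over, because depth blurring can mimic a gradient.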